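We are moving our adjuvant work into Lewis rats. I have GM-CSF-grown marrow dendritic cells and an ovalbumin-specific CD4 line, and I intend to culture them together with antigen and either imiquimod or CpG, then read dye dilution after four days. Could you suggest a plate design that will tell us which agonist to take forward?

Allow for suppression. In comparable mouse cultures, these agonists halt division through prostaglandin E2 and nitric oxide together, and blocking only nitric oxide achieves little. Rats need separate validation.

Give every condition solvent, L-NMMA (40 μM), indomethacin (10 μM), or both from the start. Express proliferation relative to antigen alone under matching treatment. Measure nitrite and PGE2, titrating the inhibitors if either persists.

Keep the solvent results central to your choice, since lower suppression and mediator output may predict adjuvanticity better than rescued division. That remains tentative, so confirm in immunised rats.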